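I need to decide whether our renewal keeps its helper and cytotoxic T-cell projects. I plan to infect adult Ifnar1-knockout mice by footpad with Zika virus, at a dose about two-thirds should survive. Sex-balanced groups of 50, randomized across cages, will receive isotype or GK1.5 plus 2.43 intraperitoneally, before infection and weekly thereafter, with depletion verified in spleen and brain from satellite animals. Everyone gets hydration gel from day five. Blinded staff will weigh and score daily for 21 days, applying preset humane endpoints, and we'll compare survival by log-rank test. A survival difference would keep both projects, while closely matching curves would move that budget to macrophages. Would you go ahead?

From the footpad, Zika spreads widely in Ifnar1-knockout mice and reaches the brain and spinal cord. An animal can then meet a humane endpoint because the virus damages its tissues or because the immune response does. Our survival curve records both as the same event.

Several practical worries look manageable. Depletion could miss cells in the brain, but the satellites check that compartment. Dehydration could kill mice that would otherwise recover, but everyone gets gel. With roughly two-thirds of controls surviving, we have room to see a substantial shift in either direction.

The harder problem is what we remove together. GK1.5 takes away CD4 cells, including the help that supports antibody responses, which should tend to worsen infection. Meanwhile, 2.43 takes away CD8 cells, which clear virus but can also attack infected neurons and drive paralysis. That harm is especially plausible here, where absent type I interferon signaling allows extensive neural infection. Doubly depleted mice could therefore carry more virus while suffering less immune injury, and survive about as often as controls. We would then move the budget to macrophages even though both T-cell subsets mattered, and without having tested macrophages at all. Larger groups would not undo that cancellation.

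A survival difference is also ambiguous for your decision, since one subset could produce all of it while we fund both projects. I cannot say that close cancellation is the likeliest outcome, but I am confident that these two arms cannot judge the projects separately.

I would go ahead only with two changes. Add CD4-only and CD8-only depletion arms alongside the existing groups, so that each project has its own comparison. Also measure brain and spinal cord viral load in satellites from every arm, so that matching survival with poorer viral control is not mistaken for T cells being dispensable.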